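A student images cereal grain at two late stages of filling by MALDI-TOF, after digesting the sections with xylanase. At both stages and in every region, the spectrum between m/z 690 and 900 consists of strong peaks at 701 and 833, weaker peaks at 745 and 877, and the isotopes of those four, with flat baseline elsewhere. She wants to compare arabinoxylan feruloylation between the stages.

**When would 745 and 877 misrepresent ferulate?** They mislead when heavy acetylation, typical of young wheat, produces peaks at 743 and 875 whose M+2 isotopes overlap them. The digest then needs acetylxylan esterase.

**Does that apply to her sections?** It does not. The baseline is flat at 743 and 875, which lie 42 Da above the unmodified oligomers, so there are no acetylated parents to contribute isotopes.

**How should she proceed?** She should keep her xylanase digest, map both ions as feruloylated fragments, and compare their signal relative to the nonferuloylated oligomers.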